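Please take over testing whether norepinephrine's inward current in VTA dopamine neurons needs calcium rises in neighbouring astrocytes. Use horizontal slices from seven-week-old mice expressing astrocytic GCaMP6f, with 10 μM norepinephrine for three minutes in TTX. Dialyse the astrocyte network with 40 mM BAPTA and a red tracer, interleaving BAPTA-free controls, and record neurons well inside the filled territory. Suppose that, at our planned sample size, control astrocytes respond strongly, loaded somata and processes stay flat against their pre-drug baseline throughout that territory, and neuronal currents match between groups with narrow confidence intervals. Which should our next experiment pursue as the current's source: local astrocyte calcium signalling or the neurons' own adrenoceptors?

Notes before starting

An unchanged current only counts against astrocytes if the relevant ones were really silenced. Network dialysis relies on gap junctions, and I cannot take the extensive coupling of hippocampus or cortex for granted in the VTA. Here, though, the tracer maps the spread, the neurons sit well inside it, and GCaMP stays flat in processes as well as somata. Strong responses in the interleaved controls show that patching alone does not silence the cells.

Could flat traces mislead me? A saturated indicator would also look flat against its own baseline, but 40 mM BAPTA should drive free calcium down, leaving plenty of room to report a rise. Tiny domains at channel mouths could escape both chelator and imaging. However, norepinephrine mainly drives broad release from stores through IP3, and a fast buffer that erases this throughout the processes should at least dent any current depending on it. The narrow intervals leave little room for such a dent.

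Dopamine neurons have long dendrites, well preserved in horizontal slices, so some membrane may lie beyond the fill. For that to rescue the astrocyte explanation, nearly all the current would have to arise distally, with no contribution from the soma and proximal dendrites that my electrode sees best. With bath application, that is a stretch. BAPTA leaking from the pipette bothers me even less, as it would tend to create a difference between groups, and there is none.

TTX removes spike-driven input, although it leaves spike-independent release and calcium-independent glial signalling possible. A direct action is therefore still unproven, but it is the economical explanation, since these neurons express alpha-1 receptors capable of producing an inward current. I am fairly confident that local astrocyte calcium rises are unnecessary under these conditions, and I see no reason to extend that arm. The next experiment goes after the neurons' own adrenoceptors, starting with alpha-1 and disrupting its signalling selectively in the dopamine cells.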